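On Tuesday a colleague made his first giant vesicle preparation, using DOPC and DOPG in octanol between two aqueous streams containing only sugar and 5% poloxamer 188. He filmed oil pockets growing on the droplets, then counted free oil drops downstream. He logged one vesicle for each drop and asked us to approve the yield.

Free drops arise whenever octanol detaches, whether the vesicle survives or bursts, so his count cannot establish yield. With glycerol absent, 5% poloxamer can cause bursting, though laboratories see everything from consistent survival to near-total failure and cannot say why. He should count dye-holding, membrane-stained vesicles in a trial batch. If most have ruptured, he should try 0.1% w/v externally. If separation subsequently stalls in these salt-free streams, options supported by just one setup are slowing confined droplets to about 1 mm/s, adding lipid or negative charge, and centrifuging for one minute at 2,000 × g.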